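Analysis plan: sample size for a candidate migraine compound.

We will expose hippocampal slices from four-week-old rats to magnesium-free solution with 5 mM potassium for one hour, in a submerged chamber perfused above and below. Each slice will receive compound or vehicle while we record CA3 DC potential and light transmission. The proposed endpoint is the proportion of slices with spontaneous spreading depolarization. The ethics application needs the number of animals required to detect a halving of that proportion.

The preparation will change before animal numbers are calculated. Submerged rat slices rarely produce spreading depolarization (SD) in this solution, even when young, so the compound would have almost nothing to suppress. They suit a seizure-like endpoint, which occurs in roughly three quarters.

Because our question concerns SD, we will use mice and retain two-sided perfusion. We will assume a vehicle incidence of 0.8, whereas top-only perfusion would give nearer 0.2.

For 80% power at a two-sided 5% level, slices per arm are approximately

n = 7.84 × [p₁(1 − p₁) + p₂(1 − p₂)]/(p₁ − p₂)².

Incidences of 0.8 and 0.4 give about 20. We will multiply this by 1 + (m − 1)ρ, where m is slices per mouse and ρ is the within-animal correlation, then divide by m for mice per arm.

The baseline has narrow support, so a vehicle pilot will check it. SD will be identified by a large DC shift with a travelling optical wave, and seizure-like events will be scored separately.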